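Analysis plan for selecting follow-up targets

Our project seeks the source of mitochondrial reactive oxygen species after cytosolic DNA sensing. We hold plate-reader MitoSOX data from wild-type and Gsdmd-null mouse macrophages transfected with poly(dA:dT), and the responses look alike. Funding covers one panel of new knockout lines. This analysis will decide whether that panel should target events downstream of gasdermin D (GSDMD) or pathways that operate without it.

Choosing the GSDMD-independent panel now could commit the budget to the wrong pathway. Wild-type wells lose cells through lysis, so matching totals may conceal greater output per cell.

Selection will await a repeat crossing genotype and stimulation with 0 or 5 mM glycine, added one hour before transfection and maintained through the final read. Glycine preserves pore activity while restraining rupture, allowing a hidden difference to appear.

A run will count only if glycine brings wild-type lactate dehydrogenase release near the null level before staining, calculated as 100 × (sample − unstimulated)/(fully lysed − unstimulated). Evidence for the approach is narrow, so protection cannot be assumed with DNA. Failed runs will be repeated with less DNA or time. Cell counts must also agree, since glycine cannot prevent apoptotic losses.

We will normalize blank-corrected signals to matching unstimulated wells and test the genotype-by-glycine interaction by two-way ANOVA across independent runs. If wild type pulls ahead under glycine, we will choose the downstream panel. Closely matched signals with matched lysis will favor the independent panel.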